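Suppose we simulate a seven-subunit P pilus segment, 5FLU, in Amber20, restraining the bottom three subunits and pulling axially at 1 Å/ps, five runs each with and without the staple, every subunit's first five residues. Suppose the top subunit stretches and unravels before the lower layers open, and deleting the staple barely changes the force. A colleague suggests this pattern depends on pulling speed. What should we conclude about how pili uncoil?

We first need to ask whether the layers have time to open. Our speed of 1 Å/ps is 100 m/s, at least eight orders of magnitude faster than typical optical tweezers pulls. We extend the segment by a subunit's length in about 50 ps, leaving almost no time for thermal motion to release contacts. In water, drag on one subunit at this speed would be roughly nanonewtons, whereas real P pili uncoil near 30 pN.

Such loading favours deformation at the pulled end, which is exactly what we see. Friction and unfolding also dominate the force, so even a staple that substantially stabilises the rod could make little visible difference. Five runs establish reproducibility, but all share this bias.

Our colleague's concern therefore holds. We should pull at several much slower speeds and estimate the free energy of layer opening with and without the staple. For now, we cannot conclude that subunits unravel first in real pili or that the staple is dispensable, because both observations may well reflect our pulling speed.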